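Anything detected by binding will seem scarce if its point of attachment is covered. A histidine-tagged protein carrying a positively charged peptide, for example, can be plentiful in an extract yet barely stick to a nickel column, possibly because the tag is buried. Incubation with mild detergent improves recovery. Poor binding need not mean little protein.

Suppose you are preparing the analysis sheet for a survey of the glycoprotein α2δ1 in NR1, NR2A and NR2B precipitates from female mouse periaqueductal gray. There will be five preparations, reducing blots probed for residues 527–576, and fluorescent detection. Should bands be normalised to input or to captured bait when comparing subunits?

Both calculations trust one site to be equally available in differently selected pools, and both understate a pool where it isn't. The epitope here is the tag, the antibody is the column, and no denominator restores what fails to bind. Detergent is no cure this time, because the discrepancy persists in SDS.

This antibody can register α2δ1 in input and with NR2A while missing it with NR1 and NR2B, possibly through unequal glycosylation, so either ratio could show false NR2A specificity. Set up the analysis as follows.

1. Split every eluate among replicate blots, each with input and control IgG.
2. Probe separately for the α2 N terminus and δ1.
3. Enter an association when both reproducibly exceed IgG, regardless of the internal antibody.
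4. Only then normalise unsaturated N-terminal signals to bait recovery.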